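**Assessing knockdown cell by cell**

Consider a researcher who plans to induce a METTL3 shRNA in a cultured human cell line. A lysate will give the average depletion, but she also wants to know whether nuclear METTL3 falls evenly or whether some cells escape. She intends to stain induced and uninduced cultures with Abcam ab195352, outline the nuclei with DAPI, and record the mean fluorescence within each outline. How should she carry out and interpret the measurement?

An antibody should be judged against the compartment being measured. In cultured cells, ab195352 largely fails to stain cytoplasmic METTL3, so questions about the protein's distribution require Proteintech 15073-1-AP. This researcher, however, is measuring only within nuclei. There the ab195352 signal is specific and comparable to that of 15073-1-AP, and changing antibodies would gain her nothing. The standard procedure applies.

She first grows induced and uninduced cells to similar densities, including a non-targeting shRNA culture that also receives the inducer. She fixes all of them in 4% paraformaldehyde for 10 minutes and permeabilizes them in 0.5% Triton X-100 in PBS for 10 minutes. After blocking, she applies ab195352 at 1:100, washes, and adds a fluorescent secondary antibody and DAPI. One coverslip receives no primary antibody and provides a background estimate.

Next, she sets the exposure on the uninduced sample so that its brightest nuclei remain below saturation, and holds those settings throughout. Fields are chosen and nuclei outlined in the DAPI channel, since selecting on METTL3 fluorescence would exclude the cells in which depletion worked best.

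She then subtracts background from each nuclear mean and divides by the median corrected value of the control nuclei. A cell with a ratio of 0.2 has 80% less nuclear signal than a typical control. Plotting all the ratios answers her question. A single population shifted downward indicates even depletion, whereas a second population near the control level indicates cells that escape. She repeats the induction independently to establish that the pattern is reproducible.

Finally, she reports the outcome as loss of nuclear METTL3, which is exactly the quantity she set out to measure. Her chosen reagent is suited to that purpose, and she should proceed with ab195352.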